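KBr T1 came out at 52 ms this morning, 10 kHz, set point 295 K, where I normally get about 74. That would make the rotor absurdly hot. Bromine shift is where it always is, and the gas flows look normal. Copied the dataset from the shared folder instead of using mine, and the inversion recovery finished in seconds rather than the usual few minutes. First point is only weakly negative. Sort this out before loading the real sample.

The rotor is almost certainly fine, and the copied parameters are the likely culprit. A real 52 ms would mean roughly 380 K and a bromine shift change of about 2 ppm, which I couldn't miss.

My best bet is a recycle delay that's too short, which explains both the fast run and the weak first point. The magnetisation hasn't recovered before inversion, so a fit assuming perfect inversion, or a null-point estimate, reads short. Next is a miscalibrated 180° pulse from someone else's power settings, which biases the fit the same way but doesn't explain the speed. The delay list could also stop before the plateau.

The quickest check is to refit with amplitude, inversion factor and T1 all free. If that gives about 74 ms, it's explained. Either way, I'll compare parameters and rerun from my own dataset with a 1 s recycle delay, a freshly checked 180° pulse and about 12 delays from 1 to 500 ms. The first point should be strongly negative, with the null near 50 ms.

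If I get about 74 ms, I can load the sample and save a read-only template. If it's still 52, I'll try saturation recovery, which doesn't depend on good inversion, and check that the shift moves about 0.25 ppm for a 10 K step.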